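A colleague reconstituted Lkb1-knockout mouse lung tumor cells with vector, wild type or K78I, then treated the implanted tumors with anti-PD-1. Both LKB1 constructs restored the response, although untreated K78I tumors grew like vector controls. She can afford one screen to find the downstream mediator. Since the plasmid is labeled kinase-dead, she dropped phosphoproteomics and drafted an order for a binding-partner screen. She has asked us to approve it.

The order should wait, because she may have discarded the relevant screen. Despite its label, K78I has about a tenth of normal activity, which can support near-normal transcription and anti-PD-1 response while leaving growth unchecked. She should first test inactive D194A, matching protein levels and confirming absent activity, normal localization and partner binding. D194A resembles the knockout transcriptionally, but the evidence on immunotherapy is less direct, so she must test that response herself. If only K78I rescues, low activity probably suffices and she should pursue substrates. If both mutants rescue, screening binding partners is justified.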